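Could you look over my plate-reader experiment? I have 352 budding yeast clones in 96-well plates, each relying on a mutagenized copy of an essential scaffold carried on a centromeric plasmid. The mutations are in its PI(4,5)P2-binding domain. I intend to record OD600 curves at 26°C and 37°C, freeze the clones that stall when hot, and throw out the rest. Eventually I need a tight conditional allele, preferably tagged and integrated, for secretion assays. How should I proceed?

The most important change is to run all 352 clones at 35°C as well, before discarding any. Mutants altered near a lipid pocket can fail at 35°C and still grow at 37°C, possibly because extra heat raises PI(4,5)P2 and compensates for poor binding. Your two runs would make such a clone look healthy, and it would be gone before retesting.

1. Inoculate matched plates at equal density for 26°C, 35°C, and 37°C, including wild type and blanks on each. Check the actual temperature in edge and center wells with a probe, since two degrees can change the answer.

2. Follow growth for up to two days. Divide each clone's growth rate by the wild-type rate at the same temperature.

3. Freeze every clone that grows well at 26°C and fails in either warm run, including those that recover at 37°C.

4. Retest these, and any mutants you design, at 26, 30, 35, and 37°C beside wild type. Confirm each reversal from a fresh culture.

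5. Use the temperature where each allele grows worst for its secretion assays. Once you know the profile, that one restrictive temperature is enough.

6. Report every temperature measured. If a clone passed only the outer two, record that intermediate temperatures are untested and its sensitivity is unresolved.

7. Repeat the series after tagging, truncating, or integrating, because construct and dosage can change the profile. If integration fails, continue with the plasmid.

8. To explore a reversal, overexpress Mss4, the kinase that makes PI(4,5)P2, at the restrictive temperature beside an empty-vector control. Rescue may be partial or allele-specific, and it supports compensation without proving it.

This behavior is known from only a few related Boi1 alleles in one background. Your scaffold may fail most clearly at 37°C, so keep both warm runs and let the curves decide.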